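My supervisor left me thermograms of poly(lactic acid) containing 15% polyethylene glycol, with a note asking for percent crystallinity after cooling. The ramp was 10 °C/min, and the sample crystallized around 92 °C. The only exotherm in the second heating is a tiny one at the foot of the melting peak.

Such blends can form α crystals below 100 °C, then silently gain enough α′ during reheating to produce that exotherm. Neither feature identifies my cooled crystals, and treating them as α′ could overstate crystallinity by roughly 30%. I'll assign each step separately: α for cooling, α′ for reheating gains. Then I'll divide the cumulative cooling heat per gram of poly(lactic acid) by α's enthalpy, 45.7 + 0.74T − 0.0011T² J/g (T in °C), and report the maximum. For our grade, that remains an assumption until I X-ray a cooled specimen.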